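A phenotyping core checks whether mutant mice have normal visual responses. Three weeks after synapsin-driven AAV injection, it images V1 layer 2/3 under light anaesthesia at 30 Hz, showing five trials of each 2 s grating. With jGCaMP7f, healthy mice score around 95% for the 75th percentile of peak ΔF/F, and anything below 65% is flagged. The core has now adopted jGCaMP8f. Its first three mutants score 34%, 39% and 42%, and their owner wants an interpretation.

**1. What should a healthy mouse score now?**

Multiply the old benchmark by about 0.4, giving roughly 38%. All three mutants lie near that value, so these scores give no evidence of impairment. The old cutoff, or even a modestly lowered one, would flag healthy mice. The corresponding multipliers are about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

**2. Why does single-spike sensitivity give the wrong prediction?**

All three jGCaMP8 variants beat jGCaMP7f for one spike, but gratings evoke spike trains. Faster decay and a more linear response probably reduce build-up, and sampling every 33 ms misses brief peaks. Amplitude benchmarks therefore transfer only through measurements at a matching stimulus and frame rate.

**3. How should the core set its new cutoff?**

The multiplier has a thin evidence base and estimates only the centre. Image healthy jGCaMP8f controls with identical analysis, cell inclusion and trial count, then derive limits from their per-animal scores. Select responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, since an inherited ΔF/F floor would discard real responders.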